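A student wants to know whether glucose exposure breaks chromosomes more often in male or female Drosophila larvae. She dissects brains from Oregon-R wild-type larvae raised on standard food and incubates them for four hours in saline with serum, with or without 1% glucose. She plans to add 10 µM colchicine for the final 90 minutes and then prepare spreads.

**1. When does glucose undermine colchicine arrest?**

It does so in pyridoxal kinase mutant brains, where about 40% of mitotic cells retain spindles. Including 1.7 mM tyrosine throughout cuts that share by about half.

**2. Does that apply to her brains?**

No. Her larvae are wild type, and their cells lose their spindles in colchicine even after glucose exposure.

**3. How should she proceed?**

She should use her planned arrest without tyrosine, calculate aberrations per 100 metaphases for each brain, and compare the glucose effect between the sexes.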